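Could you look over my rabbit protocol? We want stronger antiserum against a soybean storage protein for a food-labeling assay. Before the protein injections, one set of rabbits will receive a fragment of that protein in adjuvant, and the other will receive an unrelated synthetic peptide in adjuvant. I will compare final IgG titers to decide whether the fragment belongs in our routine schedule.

Add concurrent rabbits primed with adjuvant alone, then immunized identically. An unrelated peptide can lower later titers about threefold, even without homology or a detectable response after priming, making an ineffective fragment look useful.

Compare all three groups' log10 titers by ANOVA with Tukey intervals. Adopt the fragment only if it beats both other groups. If it matches adjuvant alone while the unrelated group falls below, the control suppressed the response. Wide intervals leave the question open. The evidence is limited and comes from mice, so let your added group decide.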